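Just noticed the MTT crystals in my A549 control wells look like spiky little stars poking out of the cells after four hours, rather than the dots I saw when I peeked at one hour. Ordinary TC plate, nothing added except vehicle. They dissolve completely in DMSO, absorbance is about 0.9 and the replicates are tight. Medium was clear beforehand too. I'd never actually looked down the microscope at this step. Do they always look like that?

Yes, that's normal, and it's a very common sight in healthy A549 cells after four hours with MTT. The formazan first collects inside the cells as small dark granules, which are the dots you saw at one hour. Because it is insoluble in water, it then builds up as needle-shaped crystals at the cell surface, giving those stars or sea urchin shapes. How spiky they get varies with cell line, metabolic activity and incubation time.

Everything else you describe fits a well-behaved assay. The crystals are associated with cells, they dissolve completely, the replicates agree, and 0.9 is a comfortable absorbance for controls. There's no reason to change the protocol or repeat the plate.

The one practical point is that those surface needles can be dislodged, so remove the medium gently from the edge of the well before adding DMSO. Keep the incubation time the same between plates, and carry on as you are.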